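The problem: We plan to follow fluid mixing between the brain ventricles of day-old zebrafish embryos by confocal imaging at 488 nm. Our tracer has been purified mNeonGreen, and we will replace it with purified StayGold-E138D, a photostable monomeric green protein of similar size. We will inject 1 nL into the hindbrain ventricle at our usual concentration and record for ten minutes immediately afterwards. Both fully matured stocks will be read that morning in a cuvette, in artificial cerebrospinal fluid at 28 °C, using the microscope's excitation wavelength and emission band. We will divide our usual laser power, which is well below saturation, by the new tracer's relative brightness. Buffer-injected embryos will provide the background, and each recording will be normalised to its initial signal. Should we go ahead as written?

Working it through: I am swapping one green protein for another and adjusting the laser to keep the signal the same, so I need to know whether anything else could change the apparent mixing. Transport comes first. A tracer that dimerised would diffuse more slowly, and I know the original StayGold is a dimer. This variant is monomeric and similar in size to mNeonGreen, however, so I expect much the same movement. Different surface stickiness is conceivable, but nothing here points to it over ten minutes in a fluid-filled cavity.

Could the brightness ratio mislead me? A catalogue value might, since the proteins have different spectra and 488 nm excites them to different fractions of their peaks. But the ratio will be measured at that wavelength, through the microscope's emission band, in a ventricle-like fluid at the embryo's temperature. Both stocks are fully matured and read that morning, so neither should brighten during the recording. Well below saturation, emission scales with power, which makes the division valid.

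I wonder next about bleaching, because lost fluorescence could pass for dilution, and normalising to the initial signal would not remove it. At matched signal, though, the photostable protein should lose less than the old one. If it proves dimmer, the power goes up, but it would have to be much dimmer for light damage to become a serious concern, and I know StayGold variants as bright proteins. A change in power also changes autofluorescence, which the buffer-injected embryos imaged as part of the experiment will account for. Any modest brightness mismatch between cuvette and ventricle is a constant factor that cancels on normalisation.

That leaves the injection itself. A nanolitre is appreciable for so small a ventricle and may drive some early movement, but the volume, site and timing give the new tracer no particular disadvantage, and the substitution does not alter that disturbance.

None of these gives me a reason to change the plan, and I am fairly confident the recordings will be comparable. I would go ahead as written.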